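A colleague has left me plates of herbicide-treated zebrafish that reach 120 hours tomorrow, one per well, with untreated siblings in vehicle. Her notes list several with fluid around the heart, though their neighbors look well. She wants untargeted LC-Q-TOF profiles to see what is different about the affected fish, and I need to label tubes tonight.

Combining wells is tempting, but it would mix sick fish with healthy ones, and one larva can give a sensitive Q-TOF as many filtered features as ten. So I'll label one tube per fish, record its appearance, and extract it alone in 500 µL of 80% isopropanol after freeze-drying. Spare controls will supply the pooled quality-control reference.

Reports from other groups disagree on coverage, so I'll first compare extracts of one, two and ten spares. Unless singles clearly lose filtered features or metabolites she needs, her fish stay separate.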